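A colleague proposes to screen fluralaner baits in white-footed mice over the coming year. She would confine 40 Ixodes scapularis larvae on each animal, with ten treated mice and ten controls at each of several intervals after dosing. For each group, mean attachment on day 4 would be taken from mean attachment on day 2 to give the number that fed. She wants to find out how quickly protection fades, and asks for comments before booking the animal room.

The group sizes are reasonable, but the feeding measure needs testing before a year's work rests on it. With fipronil in this mouse and tick, the drop in attachment overstates efficacy by something like 10 to 15 percentage points once protection is partial, and can indicate full control while larvae still feed to repletion. Whether fluralaner behaves likewise is not established. Fading protection is exactly what she intends to study, so I recommend the following pilot.

First, take a few controls and a few treated mice far enough past dosing to be only partly protected. Fully protected animals would reveal little, because they have no survivors to overlook.

Second, apply 40 larvae to each, house the mice separately above water moats, and make the day 2 and day 4 counts as planned.

Third, remove and count replete larvae from each moat twice daily through day 4, going on for as long as any live larva is feeding.

Fourth, work out the drop in attachment for each mouse and put it next to that mouse's replete count. She should stop subtracting group means in any case, since a rise on one animal can offset a fall on another.

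Finally, see whether the drop represents the same fraction of recovered larvae in treated and control mice, and whether it ever shows no feeding on a mouse that yielded a replete larva.

If the fractions match and no mouse with survivors scores zero, she can screen with per-mouse drops as a rough index, verifying every apparent 100% by recovery. If either condition fails, she should book space for moats throughout, report each animal's result, and calculate efficacy as 100 × (C − T) / C, taking C and T as the mean replete larvae recovered per control and treated mouse.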